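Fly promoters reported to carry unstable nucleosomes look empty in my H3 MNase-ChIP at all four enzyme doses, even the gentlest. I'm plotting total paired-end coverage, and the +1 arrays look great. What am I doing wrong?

Total coverage is probably hiding them. Good +1 arrays suggest the ChIP works, but even gentle digestion cuts fragile nucleosomes into short fragments, which intact nucleosomes swamp.

1. Replot the gentlest digest as fragments under 140 bp and 140 to 200 bp, overriding any minimum length filter. Normalize each class to its own genome-wide total. At the reported promoters, look for a short-fragment peak inside the mononucleosome trough that fades at higher doses.
2. Check that short inserts survived library preparation. If not, remake libraries with 1.8x beads before ligation and no gel cut.
3. Compare matched input. Protection there without short-fragment H3 signal suggests nonhistone complexes, which MNase alone can mistake for nucleosomes. Confirm with H4 or H2B ChIP.
4. If input is empty too, try brief formaldehyde fixation and a digest leaving mostly oligonucleosomes, since unstable particles can fall apart during handling.

If histones remain absent with ample short fragments (well above 1.3 per nucleosome genome-wide, pooling replicates), those promoters are probably nucleosome-depleted in your cells.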